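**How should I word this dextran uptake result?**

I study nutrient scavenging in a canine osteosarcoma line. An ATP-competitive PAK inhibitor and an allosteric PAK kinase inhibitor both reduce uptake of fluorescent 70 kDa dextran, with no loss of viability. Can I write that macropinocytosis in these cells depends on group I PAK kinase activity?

**Best answer:** First see whether the loss survives PI3K co-inhibition. Both drugs leave inactive PAK in the cell. In fibroblasts, that protein apparently accumulates as a scaffold and boosts PI3K signalling, so unrelated compounds can agree through one on-target gain of function.

This may not apply to your line. Reports conflict, and PAK inhibitors lower phospho-AKT in some cancer cells. At your assay's dose and timing, blot phospho-AKT and total AKT, measure spreading, and count cortactin rings in at least 100 cells per replicate. A weaker band cannot exclude local PIP3 patches.

Then measure uptake after an hour with vehicle, PAK inhibitor, LY294002 (start at 10 µM) or both. Check that the pair removes any excess signalling while PAK remains blocked.

Look at LY294002 alone first. Macropinocytosis often needs PI3K, and if uptake collapses, this test cannot answer your question. Otherwise, compare the PAK inhibitor's effect with and without LY294002. A shrinking effect suggests that PI3K explains some of the loss, while a persisting one supports, without proving, a catalytic requirement.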